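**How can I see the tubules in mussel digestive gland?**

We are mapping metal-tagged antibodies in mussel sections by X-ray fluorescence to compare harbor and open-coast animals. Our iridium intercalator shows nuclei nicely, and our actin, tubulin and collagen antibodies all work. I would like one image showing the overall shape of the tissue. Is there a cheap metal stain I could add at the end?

Most people would reach for silver nitrate, since its emission is easy to distinguish from iridium's. Unfortunately, the two stains can precipitate together, even with only 10 µM silver. The resulting flakes register in both maps and can resemble nuclei, so you risk spoiling the channel that already works. Ignoring silver during analysis would not repair it.

Keep your slides free of silver. Follow the antibodies with two Tris-buffered saline washes, ten minutes of intercalator, another five-minute buffer wash and a quick dip in doubly distilled water. Let them dry overnight at room temperature.

Your overview can come from actin, tubulin and collagen, plus a membrane marker if gaps remain. For each, subtract the 0.5th percentile and divide by the distance between the 0.5th and 99.5th percentiles. Clip to 0–1 and average the images, then display iridium on top.

The flaking is a bench observation with no established mechanism. To check it in mussel, compare spare sections carrying each stain alone and both together, looking for specks that share the two metals.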